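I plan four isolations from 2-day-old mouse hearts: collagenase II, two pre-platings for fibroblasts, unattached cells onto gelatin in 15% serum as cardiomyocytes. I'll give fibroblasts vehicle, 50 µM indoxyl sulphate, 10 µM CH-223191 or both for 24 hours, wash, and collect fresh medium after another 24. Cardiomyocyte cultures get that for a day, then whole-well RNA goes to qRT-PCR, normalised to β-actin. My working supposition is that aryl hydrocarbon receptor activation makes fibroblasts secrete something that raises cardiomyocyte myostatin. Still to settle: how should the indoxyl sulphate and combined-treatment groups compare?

I first ask whether pre-plating suits this material. It was worked out on neonatal rodent hearts and relies on fibroblasts attaching faster than myocytes, which then survive and settle. Two-day-old mouse hearts have those properties. Two rounds should leave roughly 80–90% myocytes, although the remaining cells will multiply in 15% serum.

Could those cells supply the myostatin response? If they contributed a fifth of the baseline transcript, they would need a sixfold induction to double the whole-well signal. That is possible, but myostatin is chiefly a striated muscle product, and I see no reason to expect the minority to dominate. Extra fibroblast growth would more likely add β-actin and dampen the ratio. Using the cultures promptly and checking troponin T staining across groups is proportionate.

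I also consider indoxyl sulphate carrying over and acting directly on myocytes. Washing and collecting fresh medium should dilute it a hundredfold or more, to roughly 0.5 µM or less, so that seems an unlikely explanation.

If the supposition holds, I expect medium from indoxyl sulphate-treated fibroblasts to raise myostatin mRNA above vehicle, and combined-treatment medium to bring it back towards the level with CH-223191 alone, which should be near vehicle. I would compare, within each isolation, the indoxyl sulphate effect with and without antagonist. A clearly smaller effect with antagonist supports a receptor-dependent secreted signal acting on these cardiomyocyte-enriched cultures, whereas equal rises would argue against receptor involvement.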